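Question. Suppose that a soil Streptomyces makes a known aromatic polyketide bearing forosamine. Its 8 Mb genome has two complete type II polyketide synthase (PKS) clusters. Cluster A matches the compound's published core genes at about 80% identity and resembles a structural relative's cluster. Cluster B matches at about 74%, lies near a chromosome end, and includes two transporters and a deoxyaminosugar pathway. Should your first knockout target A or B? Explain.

Model answer. The case for A rests on resemblance in parts that every candidate possesses. When machinery is conserved across many products, moderate similarity probably says more about descent than about what is made. Several genes agreeing adds little, since they tend to be inherited together.

Here the conserved machinery is the core PKS, whereas the distinguishing feature is forosamine, a deoxyaminosugar. The real producer can score lower on every core gene and lack the hit to a structural relative. Choosing A therefore risks knocking out an irrelevant cluster. Proposing that A builds the backbone while B supplies the sugar preserves the same doubtful assumption, because B has its own complete PKS.

The first hypothesis should be that B makes the whole molecule. Search the entire genome by tblastn with the forosamine enzymes SpnO, SpnN, SpnQ, SpnR and SpnS. If convincing hits to all five lie together in B, near a glycosyltransferase, target B first. Invoke two clusters only if a required function is missing or experiments demand it. Results from different laboratories are mixed, so the assignment needs testing in this strain. Compare expression of both clusters in producing and nonproducing cultures and, if B tracks production, inactivate its ketosynthase. The compound should disappear, and complementation should restore it.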